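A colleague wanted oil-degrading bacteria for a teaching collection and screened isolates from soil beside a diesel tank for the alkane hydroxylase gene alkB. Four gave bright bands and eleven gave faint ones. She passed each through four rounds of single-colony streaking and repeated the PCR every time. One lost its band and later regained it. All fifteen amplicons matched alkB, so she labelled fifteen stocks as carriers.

The faint bands, especially the one that vanished and returned, suggest template near the detection limit. A gene present in every cell should supply plenty. Primer mismatch can also weaken bands, however, so brightness cannot decide the matter.

Her restreaking does not decide it either. Isolates from mixed communities can give trace signals through five passages, at a thousandth to a millionth of carrier abundance or less. Sequencing the product shows only that some alkB was in the tube.

She should return to early purified cultures and run replicate qPCRs for alkB and a single-copy chromosomal gene, with quantified standards, a noncarrier and an extraction blank. Dividing alkB copies by reference copies should give about one or more for a carrier. Stocks near 0.001 or below should be relabelled as trace signals, and those between need several colonies tested separately.

These guide values have not been validated for soil bacteria. She can check them by sequencing representative genomes and looking for alkB, with flanking sequence, at chromosomal depth or higher.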